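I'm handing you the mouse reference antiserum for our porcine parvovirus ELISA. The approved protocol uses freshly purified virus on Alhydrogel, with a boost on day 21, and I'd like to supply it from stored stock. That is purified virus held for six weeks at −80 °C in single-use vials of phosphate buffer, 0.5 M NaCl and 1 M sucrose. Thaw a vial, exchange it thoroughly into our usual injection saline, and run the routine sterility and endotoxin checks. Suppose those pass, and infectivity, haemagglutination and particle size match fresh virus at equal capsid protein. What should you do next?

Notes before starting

What I need from this stock is the same capsid surface the mice would see with fresh virus, since the serum has to recognise it in our ELISA. Could freezing have changed that unnoticed? Porcine parvovirus is a very sturdy, nonenveloped particle, and six weeks at −80 °C in sucrose with one thaw is mild treatment. Matching infectivity and haemagglutination at equal capsid protein argue against any substantial damaged fraction, while matching size argues against aggregation. There is little room left for a change large enough to redirect a polyclonal response.

Carryover deserves a moment, because none of those assays measures adsorption to Alhydrogel, and phosphate competes for its surface. If the storage buffer has a few tens of millimolar phosphate, a thorough exchange of around a thousandfold leaves tens of micromolar. Aluminium at a typical milligram per millilitre is nearly 40 mM, about a thousand times more. Even with only a fraction of it exposed, that residue should barely alter the surface. The virus will meet the adjuvant in our usual saline, as it always does.

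The same exchange takes sucrose to about 1 mM and the extra salt below 0.5 mM. Against saline at roughly 300 milliosmolar, neither matters for tonicity, the injection site or binding to the gel. Any sucrose lingering inside capsids would be a vanishingly small amount at a microgram-scale dose.

Then there is the boost, when the stock will be nine weeks old. Three more weeks at that temperature are very unlikely to harm something unchanged after six, and single-use vials mean the second dose also sees only one thaw. Using one batch for both injections should actually help consistency.

I see no reason for a pilot immunisation or another comparability assay, and I feel quite sure of that. I'll adsorb the exchanged virus to Alhydrogel at the approved dose, prime the mice, and boost on day 21 from a new vial prepared the same way.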